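When cell lysate supplies the partner proteins for a purified oxygenase, adding more oxygenase can lower the total reaction rate. This happens with Rhodococcus isoprene monooxygenase. In lysate whose own oxygenase has been inactivated with propyne, about 0.1 mg of purified oxygenase per mg of lysate protein restores the original rate, but 0.25 mg per mg falls short. Adding plenty of enzyme to strengthen a weak signal can therefore lead you to discard an active preparation. Watch for this whenever you add one component of a multicomponent enzyme to a fixed amount of extract, especially if you test only one dose.

A possible explanation is that surplus oxygenase ties up scarce partners, particularly the coupling protein, so fewer working complexes form. Alternatively, inactive molecules lacking iron could be competing with active ones for those partners.

For this enzyme in propyne-treated lysate, use about 0.1 mg per mg rather than 0.25. That dose is not necessarily the optimum, so assay 0, 0.025, 0.1 and 0.25 mg per mg in duplicate, keeping lysate and buffer volumes constant and including mock-treated lysate. Calculate specific activity only where the rate above background rises in proportion to the dose.

Do not assume that the same dose suits untreated lysate. There, 5 µM oxygenase added alone roughly halves the rate at about 3 mg of lysate protein per mL. Add purified ferredoxin and coupling protein along with the oxygenase, at 5 µM each, which instead roughly doubles the lysate's rate. Include a control with the two partners but no added oxygenase, because they could be stimulating the lysate's own enzyme. If no dose restores activity in propyne-treated lysate, the same supplement is the first thing to try, although it is not an established remedy there.

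The effect is known for an iron-deficient preparation of this one enzyme. Whether it extends to fully iron-loaded preparations or other multicomponent oxygenases is uncertain, so run the dose series for those too, and use higher doses if the rate keeps rising. If a generous dose gives little activity, test lower doses before you discard the preparation.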